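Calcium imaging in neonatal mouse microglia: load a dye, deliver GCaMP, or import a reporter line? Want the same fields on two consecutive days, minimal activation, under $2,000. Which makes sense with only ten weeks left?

I'd deliver GCaMP with AAV-DJ, assuming these are cultures in serum, and keep a dye as backup. This capsid can give expression within two days with little activation, and avoids reloading. Importing and breeding a reporter line would probably exceed both limits.

Order single-stranded CBh-GCaMP now, checking price and lead time. Add 5 × 10^4 genomes per cell in gridded glass-bottom dishes and image two and three days later. Results vary between labs and expression is low, so pilot it first.

The backup, Cal-520 AM, costs a few hundred dollars. Start with 2 µM dye and 0.02% Pluronic F-127 for 30 minutes at 37 °C, wash gently, and rest for 20 to 30 minutes. Skip probenecid, which affects pannexin and P2X7 signaling. Expect to reload on day two, or use sister dishes if that proves harmful.

Image at about 1 Hz with low light, record the grid positions, and return the cells to their saved medium. The grid will recover your fields, but microglia move, so following individual cells requires overnight phase imaging every 10 to 15 minutes.

Start mixed glia 10 to 14 days before the virus arrives. Use the first harvest to compare untreated, transduced, once-loaded and twice-loaded cells for morphology and Il1b or Tnf expression, and compare the fraction labeled and ATP responses. Save that 100 µM ATP challenge for the end of day two. Staggered litters should leave time for three independent preps.

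A reporter becomes the better choice only if a neighboring lab can supply pups already expressing microglial GCaMP.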